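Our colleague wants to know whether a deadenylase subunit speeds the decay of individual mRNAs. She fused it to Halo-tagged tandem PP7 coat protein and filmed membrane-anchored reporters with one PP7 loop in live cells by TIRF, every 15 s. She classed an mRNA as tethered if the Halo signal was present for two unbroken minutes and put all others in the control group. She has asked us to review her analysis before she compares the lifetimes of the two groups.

Redefine the tethered group first, counting any mRNA with at least one colocalisation of 8 s or more in a 5 min window. That needs new movies, with about 100 nM Halo ligand and frames every 2 s, exposing protein for 500 ms and RNA for 300 ms.

The coat protein's nanomolar affinity is misleading here. In cells it occupies a single loop for roughly 3.6 s at a time, and the loop is refilled again and again. Her two-minute rule therefore puts repeatedly visited mRNAs among the controls, which could hide a real effect on decay. Bridging the gaps would merely merge separate molecules.

She should compare lifetimes from the end of the scoring window, so that longer survival does not itself earn a positive call, and include a loop-free reporter. Decay within the window should be reported separately.

The fusion may exchange at a different rate. She can check with sparse labelling and sub-second frames, without the 8 s filter, using laser-power and weakened-loop controls to confirm that signal loss is dissociation.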